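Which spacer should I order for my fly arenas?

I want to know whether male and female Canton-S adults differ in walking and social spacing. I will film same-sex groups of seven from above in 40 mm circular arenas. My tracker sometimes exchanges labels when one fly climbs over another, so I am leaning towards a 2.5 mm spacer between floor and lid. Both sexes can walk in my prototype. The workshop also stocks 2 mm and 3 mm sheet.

Order 3 mm. Flies can walk under a ceiling that still distorts their behaviour. At 2 mm, expect female locomotion to shift nearly half again as much as male locomotion, probably because females are larger, so confinement can resemble a sex difference. The evidence covers only 2 and 3 mm in one strain, so pilot 2.5 against 3 before trusting it.

Exchanged labels barely affect most group means. Use one mean per video, and check by hand-correcting a few. Report edge and centre separately, since pooling can hide central effects.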